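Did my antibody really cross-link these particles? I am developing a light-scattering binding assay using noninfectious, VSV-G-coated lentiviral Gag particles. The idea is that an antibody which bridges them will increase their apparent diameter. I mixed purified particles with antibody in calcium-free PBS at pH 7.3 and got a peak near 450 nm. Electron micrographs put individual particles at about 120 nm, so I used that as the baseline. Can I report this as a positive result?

Calling this positive could credit the antibody with clusters that were already there. VSV-G lentiviral vectors can self-aggregate near 400-500 nm in neutral, calcium-free buffer when serum protein is scarce relative to virus. Your Gag particles may do likewise, though that is an extrapolation, and the diameter of one particle in a micrograph cannot settle it.

First measure the particles without antibody in the same PBS. If the large peak is present, add serum in steps up to 10% at several particle dilutions, holding the pH below 7.4. Run particle-free blanks with the same attenuation and measurement position. Track the large peak's intensity divided by that of the free-particle peak, which should drop as serum per particle increases. Serum adds small scatterers of its own, so verify dispersal by checking that a spare aliquot retains its signal and capsid protein through a 0.2 µm filter.

Once you have a dispersed baseline, repeat the assay in that mixture alongside an irrelevant antibody. Growth seen only with your antibody would then support cross-linking.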